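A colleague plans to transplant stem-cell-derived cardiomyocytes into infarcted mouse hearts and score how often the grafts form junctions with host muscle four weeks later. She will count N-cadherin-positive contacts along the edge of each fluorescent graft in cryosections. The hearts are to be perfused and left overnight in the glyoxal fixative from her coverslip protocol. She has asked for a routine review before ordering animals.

The fixative needs attention, because coverslip recipes often contain acetic acid. With overnight fixation of mouse heart, adding 0.8% acid to 3% glyoxal makes N-cadherin stand out from background several times less well with at least one antibody. Several other targets suffer less, so a good myosin counterstain would offer false reassurance while faint contacts went uncounted. She should combine 7.5 mL of 40% glyoxal with 92.5 mL of PBS, omit both acid and ethanol, perfuse, and fix overnight at 4 °C. I recommend approving the plan with that substitution.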